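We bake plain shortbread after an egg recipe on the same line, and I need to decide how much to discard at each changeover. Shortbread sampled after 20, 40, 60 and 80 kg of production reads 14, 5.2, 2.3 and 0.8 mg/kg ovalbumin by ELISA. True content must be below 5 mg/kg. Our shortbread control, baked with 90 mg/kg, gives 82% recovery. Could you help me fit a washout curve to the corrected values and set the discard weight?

Recalibrate before fitting. Recovery from baked food can halve at trace levels, so using 82% throughout could exaggerate the washout and end discarding too early. Your 60 kg sample fails if recovery is below 2.3/5, or 46%, which is plausible.

Bake a blank and references containing 2.5, 5, 10 and 25 mg/kg of finished shortbread, adding egg beforehand. Extract them alongside your samples, interpolate content between neighbouring references, and fit only bracketed values. Discard until readings fall below an independent 5 mg/kg reference by more than the uncertainty. Evidence across recipes is thin, so rely on your references.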